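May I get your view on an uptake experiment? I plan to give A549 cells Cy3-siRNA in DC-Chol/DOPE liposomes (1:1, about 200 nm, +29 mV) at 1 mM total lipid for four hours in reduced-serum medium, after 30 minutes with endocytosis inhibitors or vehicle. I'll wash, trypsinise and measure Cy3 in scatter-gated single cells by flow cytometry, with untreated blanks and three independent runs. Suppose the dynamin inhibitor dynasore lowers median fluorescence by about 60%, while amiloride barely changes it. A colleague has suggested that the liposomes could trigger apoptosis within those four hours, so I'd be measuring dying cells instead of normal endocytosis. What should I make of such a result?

The cytometer measures Cy3 associated with each cell, whether inside it or stuck to its surface. Cationic liposomes adhere well, and washing and trypsin may leave some behind. Without any endocytosis, however, that surface signal should be largely indifferent to dynasore. Explaining a 60% fall would require the drug to more than halve binding, which is much less likely than reduced internalisation. Residual surface signal would instead make the inhibition look smaller.

Apoptosis deserves consideration because 1 mM total lipid is a high dose, and damaged cells can accumulate labelled material. To govern the median, though, dying cells would have to form a large share of the gated population, and dynasore would have to prevent their labelling or selectively remove them. Extensive apoptosis within four hours is unlikely in the fairly resistant A549 line, washing and scatter gating remove many badly damaged cells, and every treated arm receives the same lipid dose. Early apoptotic cells can escape the gate, but a minority would barely move the median. Annexin V with a compatible viability dye would address the colleague's concern directly.

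Inhibitor specificity limits how precisely the route can be named. Dynamin serves both clathrin-mediated and caveolar uptake, dynasore also disturbs membrane cholesterol and actin, and amiloride is a relatively weak macropinocytosis blocker.

The likeliest reading is that much of the siRNA enters living cells through dynasore-sensitive, probably dynamin-dependent endocytosis, with little evidence for macropinocytosis. Apoptosis is an unlikely explanation. The remaining 40% may include surface binding, incomplete inhibition and other routes.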